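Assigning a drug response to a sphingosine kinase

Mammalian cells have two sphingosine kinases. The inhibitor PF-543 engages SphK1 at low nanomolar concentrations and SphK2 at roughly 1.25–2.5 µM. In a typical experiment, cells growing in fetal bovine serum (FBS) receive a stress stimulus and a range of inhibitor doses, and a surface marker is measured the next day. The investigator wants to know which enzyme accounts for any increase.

Give the treatments in delipidated serum from the first experiment. Ordinary FBS contains the enzymes' product, sphingosine-1-phosphate (S1P), which may compensate for blocked SphK1. A micromolar requirement there therefore does not establish SphK2 involvement.

Plate for 24 hours, rinse, and titrate PF-543 in 5% delipidated FBS, with ordinary FBS alongside. Within each medium, divide the signal from a submaximal stimulus plus inhibitor by that from stimulus alone. Enhancement at 100 nM supports SphK1 inhibition being sufficient under those conditions. Masking by S1P remains unproven, so check whether restoring albumin-bound S1P suppresses the effect.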